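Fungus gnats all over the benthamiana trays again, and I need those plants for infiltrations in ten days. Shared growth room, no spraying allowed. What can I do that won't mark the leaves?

I'd drench the compost with Bti (Bacillus thuringiensis israelensis, sold as Gnatrol or Mosquito Bits) and put out yellow sticky traps today. Bti kills the larvae, which do the root damage, while the traps catch adults. Check that the room rules allow drenches, then apply at the label rate with a narrow spout under the leaves. Repeat in five days and weekly afterwards, since it misses eggs and pupae.

Lay the traps near compost level, well clear of the foliage. Empty any standing water, remove dead leaves and algae, and let the surface dry between waterings. Don't let the plants wilt, and water them well the day before infiltration.

If Bti is unavailable or the infestation is heavy, water in Steinernema feltiae nematodes at roughly half a million per square metre. They work alongside Bti but need moist compost, so ease off the drying. If drenches are banned too, cover the compost with a centimetre of coarse sand to discourage egg laying. Skip neem, soaps and systemic insecticides, which could affect your leaves or results.

Expect fewer gnats rather than none by day ten, which is usually fine for established plants. Treat controls identically, and ask your neighbours to do their trays at the same time, or the gnats will keep coming back.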